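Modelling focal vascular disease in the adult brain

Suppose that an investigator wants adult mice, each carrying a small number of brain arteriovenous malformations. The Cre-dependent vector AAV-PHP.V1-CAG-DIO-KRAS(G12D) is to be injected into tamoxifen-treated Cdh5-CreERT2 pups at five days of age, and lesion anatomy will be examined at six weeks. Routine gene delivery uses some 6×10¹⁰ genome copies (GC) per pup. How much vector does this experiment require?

The desired lesion count sets the dose. The routine amount kills by P20, and even 1×10⁹ GC produces dozens of lesions and shortens life. Only 3×10⁷ GC yields about two, with survival to adulthood. Newborn endothelium may be particularly vulnerable to mutant KRAS, or a few transduced cells may suffice to seed a lesion. Another vector, line or age requires its own calibration. For this experiment, inject one or two litters at 3×10⁷ GC, count whole brains at P42, and adjust roughly threefold until most mice survive with one to three lesions.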